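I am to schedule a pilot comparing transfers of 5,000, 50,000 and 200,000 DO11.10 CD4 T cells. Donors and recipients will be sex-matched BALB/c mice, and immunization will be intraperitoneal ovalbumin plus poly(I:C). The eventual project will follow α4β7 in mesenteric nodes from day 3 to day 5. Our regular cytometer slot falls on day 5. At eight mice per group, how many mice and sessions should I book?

Rejection is the usual worry with transfers, but matched strain and sex make it unlikely over five days.

What bothers me is letting the last day vouch for the whole window. After a trigger, groups can separate and then come together through turnover or catching up, leaving nothing to see at the end. In yeast, silenced chromatin strongly blocks an induced polymerase at two hours but looks leaky after prolonged induction, possibly because the enzyme exploits brief openings.

Immunization is my trigger, and our convenient slot is the late look. With 24 mice collected then, I could find three matching groups, adopt the largest transfer, and later mistake its early phenotype for normal gut homing.

That risk is real with OT-II cells. Transfers of 50,000–200,000 raise the day 3 α4β7+ fraction above that from 5,000, although competition for priming would suggest a fall. By day 5 the excess is gone, and neither CXCR5+ frequency nor relative egress detectably depends on dose. Nobody knows why, so for DO11.10 I have only a suspicion to test.

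I'll book two sessions and 48 recipients: three doses, days 3 and 5, eight mice each, identically immunized. I'll calculate high-minus-low differences in the nodes for each day, with confidence intervals, and take the smallest dose that yields enough events.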